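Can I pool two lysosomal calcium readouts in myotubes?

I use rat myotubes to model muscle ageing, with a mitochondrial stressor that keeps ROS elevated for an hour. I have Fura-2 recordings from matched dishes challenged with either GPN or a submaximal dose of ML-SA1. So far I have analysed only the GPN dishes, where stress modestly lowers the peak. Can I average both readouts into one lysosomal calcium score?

Best answer: Pooling treats both probes as gauges of store content, but ML-SA1 also reports TRPML1 gating. Persistent ROS make that channel open more readily, so lysosomes can lose some calcium at rest yet release the remainder faster on stimulation. This can happen even with overexpression, and averaging could cancel the two effects.

Calculate a baseline-subtracted stressed/vehicle ratio for each probe separately. If GPN falls below one while ML-SA1 exceeds one, suspect tonic channel activity. That remains an inference in your myotubes until you check it by endolysosomal patch clamp.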